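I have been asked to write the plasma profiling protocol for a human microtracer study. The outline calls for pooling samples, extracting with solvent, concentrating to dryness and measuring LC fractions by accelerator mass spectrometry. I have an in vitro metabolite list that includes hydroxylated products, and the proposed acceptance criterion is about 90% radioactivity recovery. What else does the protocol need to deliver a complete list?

That criterion only tells me where the label went. I could meet it and still miss an entire unstable hydroxylated metabolite. This happens with ribociclib, where I would put my money on loss during the lengthy processing. I should allow for it with our drug and check.

The decision I cannot undo is pooling everything, so I will have untouched aliquots frozen first. That costs little.

If an expected metabolite is absent, I will take plasma spiked with microsomal incubate and prepare half by a single cold precipitation, skipping evaporation, and half by the full route. Replicates go on one LC-MS, with the metabolite and any suspected product expressed relative to parent. A deficit after the full route means workup loss. A corresponding gain in product would suggest conversion, but the material may simply go unrecovered, so I will make no speculative corrections.

My first attempt to find it will be LC-MS of newly thawed aliquots, using the brief preparation provided it survives that. Anything seen only there gets listed as circulating but unquantified. I am making these checks a condition of closing the list.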